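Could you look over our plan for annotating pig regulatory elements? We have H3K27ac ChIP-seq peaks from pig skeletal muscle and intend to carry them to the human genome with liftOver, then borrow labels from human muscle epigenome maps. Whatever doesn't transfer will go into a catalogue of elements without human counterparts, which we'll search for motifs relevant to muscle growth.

A quick transfer could fill that catalogue with elements that do align to human, costing you annotations and muddying the motif search. A multispecies alignment can place peaks that liftOver misses, so require two failures for entry.

Run liftOver with minMatch 0.1. Query the same peaks against an Ensembl EPO alignment containing your pig and human assemblies, accepting at least one base aligned to a human base. Either success makes a peak alignable.

The gain and its accuracy are unknown for pig muscle, so test a few hundred liftOver failures and some successes, demanding 10% aligned in both sources. Keep the combined set if many failures land between matching flanking genes and the shared placements agree. Stay with liftOver if few failures map. If locations conflict or gene order breaks, try a stricter cutoff first.

Borrow human labels through the accepted placements, keeping elements that align but lack a human peak in their own class. Run the motif search on the elements that neither source places.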